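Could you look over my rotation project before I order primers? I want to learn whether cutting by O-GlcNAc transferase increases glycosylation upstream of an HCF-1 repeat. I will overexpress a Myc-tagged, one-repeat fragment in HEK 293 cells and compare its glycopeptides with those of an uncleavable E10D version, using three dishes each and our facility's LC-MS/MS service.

Change the control. Even aspartate at position 10 lowers upstream glycosylation, whereas losing cleavage alone barely affects it, so E10D would suggest a dependence that isn't there.

Keep the glutamate, and disrupt docking by turning repeat threonines 17, 19, 21 and 22 into alanines. Confirm with a construct lacking the whole recognition sequence. Match their expression to wild type, check that both stay uncut, and compare glycoform fractions on the same upstream peptide, measuring wild-type precursor and product separately. Order primers for those two constructs.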